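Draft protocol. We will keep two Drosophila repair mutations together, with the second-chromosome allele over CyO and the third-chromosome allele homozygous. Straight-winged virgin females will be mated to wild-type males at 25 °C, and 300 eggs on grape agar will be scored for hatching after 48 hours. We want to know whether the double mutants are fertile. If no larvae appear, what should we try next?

Comments. All the test animals come from one maintenance stock, whose special chromosome is assumed to stop mattering once it is left behind. Any influence of that ancestry would be shared by every sample, so a larger collection would only repeat it. Here the ancestor is the CyO parent, and the risk is calling a weakly fertile genotype sterile.

For flies this is only a suspicion, prompted by C. elegans. There, mus-81; him-6 and slx-1; him-6 homozygotes give no viable progeny when derived from nT1-balanced mothers, but about 15–20% when derived from hT2-balanced ones. The evidence is limited and the cause unknown. A zero should therefore be confirmed through another balancer before the genotype is blamed.

1. Rebuild the stock with the second-chromosome allele homozygous and the other over TM6B, if that combination breeds. Otherwise, genotype offspring of unbalanced heterozygotes.
2. Score first-generation homozygous females from both routes side by side. True sterility should appear in both.
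3. If they disagree, report both, and test propagation and a second allele.
4. Until then, write only that no eggs hatched from CyO-derived females, and that the balancer may contribute.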